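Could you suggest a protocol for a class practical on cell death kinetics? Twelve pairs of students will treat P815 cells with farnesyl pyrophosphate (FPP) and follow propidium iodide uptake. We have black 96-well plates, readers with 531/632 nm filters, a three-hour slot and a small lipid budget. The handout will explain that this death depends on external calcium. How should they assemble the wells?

Think about what the lipid meets on its way to the cells. A substance that is essential to a response can also turn the stimulus into an insoluble solid. If it's already waiting in the vessel, part of the dose may drop out on arrival, and the stimulus will look weaker than it is.

Calcium probably does this to FPP, which can precipitate in buffers containing it. In Tyrode's buffer, you would need about 30–60 µg/mL to see death. At a thriftier dose, your students would get flat lines and decide that the lipid does nothing.

Have them give FPP in calcium-free saline, and add the calcium afterwards. Death then appears at about 9–12 µg/mL. The order of addition is the likely reason for the saving, though the buffers differ in other ways too. Rehearse with 12, 18 and 30 µg/mL to choose the class dose, expecting the signal at 12 to leave the controls after roughly 20 minutes.

In the handout, tell them to wash the cells twice in calcium-free PBS and plate 100,000 in 80 µL of 0.9% NaCl with 2.5 µg/mL propidium iodide. After a baseline reading, they should mix in 20 µL of 5× FPP in saline and time 10 minutes. Only then do they add 2 µL of 100 mM CaCl₂, giving 2 mM, mix, and read for an hour.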